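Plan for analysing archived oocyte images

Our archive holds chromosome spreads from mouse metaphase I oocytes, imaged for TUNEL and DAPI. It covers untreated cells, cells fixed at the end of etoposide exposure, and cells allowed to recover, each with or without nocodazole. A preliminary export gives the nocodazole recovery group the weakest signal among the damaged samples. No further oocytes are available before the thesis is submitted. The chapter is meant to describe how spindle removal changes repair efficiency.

Report the weak signal as probable under-detection, and draw no conclusion about repair efficiency from these images. Bivalents that recover from damage without microtubules lose their organisation and can label less than repairing controls while still carrying breaks. The enzyme probably cannot reach those breaks, although this has not been measured directly.

We will first score the fraction of cruciform bivalents in the DAPI channel, with TUNEL hidden, concentrating on the two recovery groups. A structural difference will mark their intensity comparison as unreliable. Normal drug-only spreads and bright labelling just after etoposide will not overrule this, because the change develops during recovery and needs both damage and spindle loss.

For each treatment and replicate, we will tabulate (recovered − undamaged)/(freshly damaged − undamaged) beside the structure score and call it the fraction of signal remaining. We will apply no correction, as none is established.

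The chapter will state that TUNEL alone shows neither improved nor impaired repair, and that settling the question requires comet assays on all six groups, since lysis removes the need for enzyme access.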